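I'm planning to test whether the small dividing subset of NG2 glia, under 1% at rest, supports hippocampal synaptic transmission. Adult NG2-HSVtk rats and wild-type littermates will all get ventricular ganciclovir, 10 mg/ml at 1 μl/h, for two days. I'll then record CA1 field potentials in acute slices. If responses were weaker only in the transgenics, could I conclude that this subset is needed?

Best answer: People will bring up toxicity from the drug alone, but your treated wild types cover that.

The difficulty is that you define your subset by a state that other cells can enter. Keep removing cells in that state from a self-renewing population, and their replacements may enter it too. A treatment that is selective at each instant can end up sparing almost nobody.

Resting NG2 glia divide when nearby ones die, which probably makes them successive victims of your infusion. You could be crediting a tiny subset with the consequences of losing the entire population.

So no, you couldn't. At your 240 μg per day, plan on about 85% of hippocampal NG2 glia disappearing in 24 hours and over 99% in 48. Inflammation and heavy neuronal loss can accompany this, and dead neurons alone could weaken your responses.

Results vary between labs, so find out what happens in yours before recording. Count NG2/Olig2 double-positive cells and viable neurons at 12, 24 and 48 hours, with each hemisphere scored separately. If the glia are nearly gone, describe the experiment as whole-population ablation, and drop the claim about the dividing subset.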